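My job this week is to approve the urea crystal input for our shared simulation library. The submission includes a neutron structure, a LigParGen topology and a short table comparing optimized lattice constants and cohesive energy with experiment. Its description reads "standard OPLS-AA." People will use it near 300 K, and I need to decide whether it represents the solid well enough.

What would this table look like if the lattice fell apart on warming? It could look just the same, because optimization omits thermal motion and disordered urea still binds strongly. The description also misleads me: LigParGen's stronger charges effectively define a new force field and are the suspected reason its urea turns dense and amorphous.

I need a trajectory. I'll build a 5 × 5 × 5 periodic block, let its axes respond individually to atmospheric pressure, and run at least 10 ns at 300 K beside a tabulated OPLS-AA control. If order vanishes and molecules freeze in place, I'll reject the submission regardless of its energy.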